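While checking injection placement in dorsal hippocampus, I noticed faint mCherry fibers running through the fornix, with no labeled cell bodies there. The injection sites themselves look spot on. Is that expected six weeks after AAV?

Yes, that's expected. Hippocampal and subicular neurons send axons through the fimbria and fornix, and six weeks is ample time for mCherry to label them, whether it is free or fused to a DREADD. Fibers without cell bodies are just what anterograde labeling looks like, and you may also see some in the lateral septum, the opposite hippocampus or, if the subiculum is labeled, the mammillary bodies.

Carry on scoring placement by where the labeled cell bodies are. If you want a picture of the fibers, take a separate, longer exposure so that the injection site isn't saturated in your main image.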